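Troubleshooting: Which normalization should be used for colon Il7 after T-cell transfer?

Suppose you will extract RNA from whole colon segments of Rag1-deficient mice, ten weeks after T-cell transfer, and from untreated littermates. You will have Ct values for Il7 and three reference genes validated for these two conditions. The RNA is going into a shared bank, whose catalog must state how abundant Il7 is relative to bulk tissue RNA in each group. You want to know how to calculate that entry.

Use ordinary relative qPCR.

Extra work is needed when a tissue ratio is meant to describe expression per producing cell. Transfer thins the colon wall, and Il7/β-actin rises modestly even though reporter light falls. Results vary among labs, so anyone asking about individual cells should check both readouts in the same mice. Whether the rise reflects the cells' own expression, their proportions or β-actin remains unsettled.

Your catalog asks for abundance relative to bulk tissue RNA, and your references are validated for both conditions. If a changed cell mixture makes Il7 a larger share of that RNA, the larger share is the correct entry. Proceed as follows.

1. Take the same region of colon from every mouse, and preserve it promptly.
2. Extract the RNA, remove genomic DNA, and confirm that integrity is similar across samples.
3. Reverse-transcribe equal amounts of RNA, with both groups in the same batch.
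4. Run Il7 and all three references in technical replicates, including no-template and no-reverse-transcriptase controls. Repeat any run in which these controls show meaningful contamination.
5. For each mouse, calculate ΔCt as the Il7 Ct minus the mean of the three reference Ct values.
6. Subtract the mean ΔCt of the untreated group to obtain ΔΔCt. With amplification efficiencies close to 100%, relative abundance is 2^(−ΔΔCt). Otherwise, use an efficiency-corrected calculation.
7. Compare the groups on the ΔCt scale, treating each mouse as one replicate, and convert the difference and its confidence interval to a fold change.

You do not need imaging, sorting or a correction for wall thickness to answer this question. Enter the fold change in the catalog as Il7 mRNA in whole colon, normalized to the three named references.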